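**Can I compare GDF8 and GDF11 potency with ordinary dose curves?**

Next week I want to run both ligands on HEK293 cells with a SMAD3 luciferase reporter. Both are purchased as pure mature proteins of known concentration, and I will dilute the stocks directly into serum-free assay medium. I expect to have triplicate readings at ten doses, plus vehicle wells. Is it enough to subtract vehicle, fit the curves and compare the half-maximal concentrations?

**Best answer**

A SMAD3 reporter responds to anything in the well that stimulates its pathway, so what you can conclude depends on what you add. For these ligands, trouble arises when latent material is partially purified from serum-free HEK293T medium and activated with acid. Such medium gives a signal in HEK293 reporters after acid even without expressed ligand, which makes the growth factor look more active than it is. People doing that experiment need an acid-treated empty-vector preparation and controls with the selective antagonist GASP1.

You are adding pure mature proteins with no activation step. There is no acid-treated culture medium in your wells to supply that background, so your analysis is the right one.

1. Seed the reporter cells evenly, and put both ligands on the same plate so that plate differences do not enter the comparison.
2. Prepare your ten doses as serial dilutions running from no detectable response to a plateau. Keep the amount of vehicle constant.
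3. Apply the doses and vehicle in triplicate, incubate for 18–24 hours, and measure luciferase.
4. Subtract the mean vehicle reading from each well.
5. Fit each ligand to response = bottom + (top − bottom)/(1 + (EC50/dose)^h). Here EC50 is the half-maximal concentration and h describes the steepness. Use molar concentrations of dimer for both proteins.
6. Divide the GDF8 EC50 by the GDF11 EC50. A ratio above one means that GDF11 reaches half of its maximum at a lower concentration. Give the fitted maxima and slopes as well, since they describe other features of the response.
7. Summarize the log ratios from your independent runs with a mean and confidence interval, and convert back to a fold difference.

Run the experiment as you describe it, and report that fold difference as the ligands' relative potency in these cells.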